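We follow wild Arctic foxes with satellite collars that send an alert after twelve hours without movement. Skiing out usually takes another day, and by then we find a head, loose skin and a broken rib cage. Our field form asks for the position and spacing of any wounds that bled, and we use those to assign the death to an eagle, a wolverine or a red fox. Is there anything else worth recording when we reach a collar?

Remains like these arise when feeding outpaces your travel, and the killing wounds often vanish with the meat. Feathers from a fox biting its attacker can last longer, so look between the jaws before moving the head. Get them identified, because wild foxes eat birds. Score eagle feathers there as probable eagle predation unless something points elsewhere. An empty mouth excludes nothing. Also turn back the nape and shoulder skin for bloody talon punctures, however sound the skull looks. Eagles can sever ribs too. These signs remain unvalidated, so compare them with tracks.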